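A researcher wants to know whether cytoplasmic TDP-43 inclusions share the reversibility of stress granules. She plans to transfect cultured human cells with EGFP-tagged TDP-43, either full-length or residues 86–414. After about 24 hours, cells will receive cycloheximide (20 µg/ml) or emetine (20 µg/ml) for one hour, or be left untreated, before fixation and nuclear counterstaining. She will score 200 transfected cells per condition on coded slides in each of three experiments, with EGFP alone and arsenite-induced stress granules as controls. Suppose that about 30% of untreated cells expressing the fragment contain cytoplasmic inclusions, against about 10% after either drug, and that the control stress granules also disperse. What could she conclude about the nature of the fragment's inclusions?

I first ask what these drugs do to a stress granule. Both stall elongating ribosomes and trap mRNA in polysomes, so granules that continually exchange mRNA with the translating pool drain away. A stable protein aggregate shouldn't disappear within an hour by that route. The arsenite control shows that the treatment worked, and agreement between two different drugs makes a peculiarity of either unlikely.

Could the inclusions vanish simply because synthesis of the fragment stops? I take that seriously, since condensation depends on concentration. But the protein has accumulated for about a day, and with a half-life of several hours or more, I'd roughly estimate a loss of only 5 to 20% in an hour. Clearing two thirds of the positive cells would require much faster turnover, or most cells sitting just above a condensation threshold, which seems unlikely given how widely transient expression varies. Comparing fragment levels before and after treatment would check this easily.

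I also wonder whether blocking new inclusions, or losing the cells that carry them, could explain the fall. Either would need to be very large. Inclusions would have to turn over within about an hour, which would itself make them dynamic, or over a fifth of the transfected cells would have to detach selectively during a brief, normally tolerated treatment.

I think she can conclude that in roughly two thirds of inclusion-bearing cells, the fragment's inclusions are rapidly reversible and behave like stress granules, consistent with dependence on untranslated mRNA. The remaining 10% of expressing cells contain inclusions that resist this treatment and may be more stable aggregates, although one hour doesn't establish irreversibility. Calling the sensitive inclusions stress granules outright would require co-staining for a marker such as G3BP1 or TIA-1.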